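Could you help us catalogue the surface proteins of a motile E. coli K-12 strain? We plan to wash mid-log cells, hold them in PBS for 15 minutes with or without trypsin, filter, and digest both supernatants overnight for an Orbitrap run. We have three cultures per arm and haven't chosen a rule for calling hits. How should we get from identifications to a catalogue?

Your two arms differ by a treatment applied to living cells. Such a treatment can change what cells release, or what survives handling, as well as doing its intended job. The untreated arm then underestimates the background.

Here the intended job is clipping exposed proteins, and the background is secretion. In Salmonella, the soluble exported regulator FlgM can appear after shaving yet go undetected in the control, even with overnight digestion. Nobody knows why. E. coli has similar export machinery, so it is reasonable to expect that simple subtraction would put secreted proteins in your catalogue.

Detection only with trypsin does not establish surface location, so build your rule on more than that. Before comparing arms, classify every hit as surface-anchored, secreted or cytoplasmic. Assess lysis in each arm from ribosomal proteins and elongation factor Tu, and see whether the secreted hits follow them. Draw your catalogue from the anchored class, and list trypsin-only secreted proteins separately as showing protease-dependent recovery.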